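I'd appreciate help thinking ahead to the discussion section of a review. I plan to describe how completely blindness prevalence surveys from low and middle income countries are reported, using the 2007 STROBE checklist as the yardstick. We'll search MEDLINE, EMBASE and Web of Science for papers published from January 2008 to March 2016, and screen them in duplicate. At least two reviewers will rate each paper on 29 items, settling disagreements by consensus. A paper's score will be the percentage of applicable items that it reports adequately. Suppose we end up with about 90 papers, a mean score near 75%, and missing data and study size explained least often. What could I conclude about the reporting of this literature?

Let's start with what the score measures. We are asking whether papers tell readers what STROBE says they should, and the checklist covers cross-sectional surveys and predates our search window. So the yardstick fits the question.

Could the percentage mislead us? It weights all items equally, and its denominator depends on what we call applicable. With 29 items, one disputed item moves a paper by roughly three or four points, so we would need many biased calls to change the overall picture. Consensus rating makes that unlikely. We should simply keep missing data applicable when a paper is silent about it, and show the item-level results beside the mean.

Next, whom do our 90 papers represent? Some blindness surveys appear only in ministry reports or unindexed local journals, and their reporting could differ considerably. That would matter for a claim about every survey conducted, but it leaves a description of the indexed literature intact.

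So we can conclude that indexed blindness prevalence surveys from these countries, published from January 2008 to March 2016, adequately reported about three quarters of applicable items on average. Reporting was reasonably complete but had clear gaps, chiefly in explaining study size and the handling of missing data. Those gaps matter because readers need to know what precision was planned and whether unexamined people could have shifted the prevalence estimate. We can fairly recommend that authors and editors target those two items, keeping our claims to reporting, since an unreported sample size calculation may still have been done.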